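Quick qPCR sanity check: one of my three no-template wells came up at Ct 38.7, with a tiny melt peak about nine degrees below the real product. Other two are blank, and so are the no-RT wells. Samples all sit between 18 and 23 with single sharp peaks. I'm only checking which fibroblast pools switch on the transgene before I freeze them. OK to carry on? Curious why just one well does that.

Yes, carry on. A tiny peak melting nine degrees below the product at Ct 38.7 is almost certainly primer dimer. Contamination with your template would normally melt at the same temperature as the real product. Your weakest sample is also nearly 16 cycles earlier, equivalent to roughly 50,000-fold more signal, and the blank no-RT wells show that transgene DNA isn't driving the result.

Only one well does it because dimer formation starts with a rare chance event. Two primers briefly anneal to each other and the polymerase extends them, creating a short template that then amplifies normally. In one well that happened early enough to cross the threshold before the run ended, while in the others it happened too late or never. In your samples, the real target takes over long before dimers matter.

There is no need to rerun or redesign anything. Note the well and freeze the pools you want. Since all your samples amplify strongly, judge switching on against the matching uninduced sample if the system is inducible, after normalising to your reference gene. It is worth recording each pool's relative expression on the freezer list too, as five cycles could mean about a 30-fold difference at equal input.

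I'd only revisit this if future blanks show the real product's melt peak or creep into the low 30s.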